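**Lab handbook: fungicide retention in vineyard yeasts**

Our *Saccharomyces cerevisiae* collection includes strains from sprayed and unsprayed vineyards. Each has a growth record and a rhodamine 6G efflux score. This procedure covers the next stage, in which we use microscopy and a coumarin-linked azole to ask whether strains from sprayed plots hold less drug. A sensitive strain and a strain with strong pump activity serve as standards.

1. **Establish the medium first.** Try both standards in YPAD, PBS, and PBS plus 2% glucose. The buffers used for rhodamine can leave sensitive *Candida albicans* unstained by the azole, imitating resistance, whereas rich medium reveals the difference. Support is limited and may not extend to our yeast.
2. **Stain during growth unless that check says otherwise.** Shake a 1:50 dilution of overnight culture in YPAD at 30 °C for two hours, then add 1 µM probe for two hours. Keep PBS for rinsing and mounting, since visible loading seems to require growth.
3. **Limit dose and duration.** Use the least probe that clearly stains the sensitive standard. Its antifungal action can raise uptake over time, probably by injuring membranes. Follow it alongside a less active enantiomer and stop before the traces split.
4. **Require a stained sensitive standard each session.** Otherwise, darkness may mean failed loading.
5. **Quantify and corroborate.** Take mean cell intensity minus mean background per image, then average independent experiments. Consult efflux scores and measure inhibitory concentrations, because dimness alone establishes neither pumping nor resistance.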